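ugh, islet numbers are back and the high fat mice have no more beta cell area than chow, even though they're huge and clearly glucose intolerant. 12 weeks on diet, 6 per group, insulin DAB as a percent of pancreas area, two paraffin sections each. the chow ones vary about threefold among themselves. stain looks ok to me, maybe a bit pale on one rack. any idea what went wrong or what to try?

My best bet is that percent area is hiding an increase, and two sections per mouse are too noisy to reveal it. High fat mice often have a heavier pancreas, so beta cell mass can rise while the percentage stays flat. Islets are also unevenly distributed, and a couple of large ones can swing a section, which would explain your threefold spread in chow.

I'd work through it in this order:

- Convert to mass if you recorded pancreas weights, by multiplying each by its insulin-positive fraction. Exclude fat and lymph nodes from the tissue area, since extra fat would dilute the high fat values. Without weights, islet size distribution is a useful clue, as expansion mostly shows up as more large islets.
- Check the pale rack. Plot values by rack and diet, and look at the threshold overlay to see whether whole islets are being captured. If the high fat slides were mostly in that rack, it could explain the result. Overworked beta cells can also stain paler because they're degranulated, but pale chow slides in the same rack would point to the staining run.
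- Cut more levels. Take about six to eight per block, at least 200 µm apart and spanning its depth, and scan whole sections. Stain with the groups mixed across racks and the same DAB time, then divide total insulin area by total pancreas area for each mouse.

The quickest check is to compare the two sections from each mouse. If they disagree about as much as different mice do, sampling is your main problem, and the blocks you already have can fix it.

If better sampling still shows no difference, it may be real. Expansion at 12 weeks depends on strain and sex, six per group will miss a modest change, and glucose intolerance can reflect poor compensation. Fasting and glucose-stimulated insulin would help sort that out. Next cohort, weigh each pancreas and embed it flat so sections include head through tail.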